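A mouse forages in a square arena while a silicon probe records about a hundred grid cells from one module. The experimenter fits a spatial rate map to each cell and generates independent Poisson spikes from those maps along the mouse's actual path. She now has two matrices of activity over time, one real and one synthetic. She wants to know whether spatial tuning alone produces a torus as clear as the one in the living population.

Start with how a population vector becomes highly active. In the simulation, cell i fires at rate λᵢ(x), which depends only on position. Grid phases tile space, so the summed rate is roughly constant, and unusually high totals mostly reflect chance spikes. Selecting them concentrates noise.

Now suppose real cells fire at λᵢ(x)m(t), where m is a shared oscillation. High totals then mark peaks of m. Poisson signal-to-noise grows as the square root of the expected count, so these vectors are especially reliable, while random draws include uninformative troughs.

Keeping active vectors should therefore favor the recording, and random sampling should favor the simulation. Neither is neutral, so the comparison needs both.

1. From each dataset's movement periods, take the 15,000 most active vectors and 15,000 random ones.
2. Add a simulation with rates λᵢ(x)m(t), making m a rectified sum of cosines that averages one, with frequencies from the mouse's spike spectra. Sample it both ways. It should respond like the recording.
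3. Reduce every subset to six principal components and 1,200 density-selected points, then compute persistent homology through H2.
4. For each barcode B, build a reference R by keeping the two longest H1 bars and the longest H2 bar and shrinking the rest to their dimension's minimum length. To measure clarity, lengthen the second H1 bar to match the first.
5. In each dimension, compute Γ = 1 − d(B/u(B), R/u(R)), where d is bottleneck distance and u is the largest birth or death difference between any two bars. Both scores must be high relative to shuffles. The longest H1 bar should also die well after the longest H2 bar is born.
6. Repeat over about 20 simulations and draws, reporting every dataset under both rules, including any reversed ranking.

This mechanism is likely but unproven, and the supporting evidence comes from rats. The repeats will show whether the reversal occurs in this mouse, and how large it is.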